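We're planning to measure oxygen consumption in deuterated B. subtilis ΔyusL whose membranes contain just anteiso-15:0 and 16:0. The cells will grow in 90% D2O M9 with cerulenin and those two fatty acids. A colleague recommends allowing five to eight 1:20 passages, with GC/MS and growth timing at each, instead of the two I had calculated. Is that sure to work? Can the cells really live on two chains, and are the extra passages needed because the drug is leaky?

Yes, they can live on those two, and yes, in your strain and medium the membrane ends up with no others detectable. The cells will grow more slowly than untreated ones.

Five to eight is a reported range for clearance and adaptation combined, so use it for budgeting and let your measurements decide the day. Leaky inhibition is only a possibility. The chains might instead disappear just as you calculated while growth takes longer to settle. Your colleague's checks work in either case, whereas stopping at two risks measuring the respiration of cells still in transition.

Titrate your cerulenin so that it halts growth while allowing fatty acids to rescue it. Carry a flask with no fatty acids to confirm the inhibition, and treat growth in it as a signal to retitrate fresh stock and restart. Profile the starter and each passage by GC/MS, and clock every recovery to an OD600 of 0.8–1.0.

Put the cells in the oxygen electrode once the chains you didn't feed are within your tolerance and recovery times repeat from one passage to the next.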